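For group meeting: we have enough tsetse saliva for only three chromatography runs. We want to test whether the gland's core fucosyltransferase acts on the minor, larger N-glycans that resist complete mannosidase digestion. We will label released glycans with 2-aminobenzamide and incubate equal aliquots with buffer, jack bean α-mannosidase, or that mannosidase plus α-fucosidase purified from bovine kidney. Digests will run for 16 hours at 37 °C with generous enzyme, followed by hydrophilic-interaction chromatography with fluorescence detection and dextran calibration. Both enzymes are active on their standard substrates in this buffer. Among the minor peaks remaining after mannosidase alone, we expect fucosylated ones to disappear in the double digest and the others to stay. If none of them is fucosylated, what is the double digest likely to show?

The detector follows the label on the reducing end, so a peak disappearing tells us that the glycan changed, without telling us which sugar came off. Glycans on the enzymes themselves are unlabelled and shouldn't confuse us. Both digests also get the same long mannosidase treatment, so with perfectly specific enzymes and no fucose, their traces should match.

But why would these larger glycans resist mannosidase in the first place? Core fucose alone wouldn't protect their outer mannoses. More likely something caps an arm, and in an insect a terminal GlcNAc is a good candidate. So we are looking at the very peaks that would be sensitive to anything removing that cap.

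Now, the fucosidase is purified from kidney, which is rich in other lysosomal glycosidases, including β-N-acetylhexosaminidase. We haven't measured carry-over in this lot, but generous enzyme and 16 hours could let a trace do a lot to a minor substrate. Activity on the standard substrates says nothing about that. Once the GlcNAc came off, the mannosidase in the same tube would trim the exposed arm. The peak would survive mannosidase alone and vanish in the double digest, just as we expect for a fucosylated one.

Would dextran calibration rescue us? Losing core fucose alone should shift a peak by roughly half a glucose unit, whereas uncapping and trimming would move it much further, towards ManGlcNAc2. A clean small shift would be informative. But ManGlcNAc2 should already be abundant from the digested major glycans, so a little extra could be invisible, and fucosylated and unfucosylated structures could both end up there.

So even with no fucose, those peaks could well shrink or disappear, and I wouldn't count on an unchanged trace. Before spending saliva, let's test the fucosidase on a fluorogenic GlcNAc substrate at our planned dose, buffer and duration, which needs no chromatography, and replace it with a clean recombinant enzyme if it cleaves. Then we can do the three runs, calling a peak fucosylated only when its loss is matched by a product one fucose smaller.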